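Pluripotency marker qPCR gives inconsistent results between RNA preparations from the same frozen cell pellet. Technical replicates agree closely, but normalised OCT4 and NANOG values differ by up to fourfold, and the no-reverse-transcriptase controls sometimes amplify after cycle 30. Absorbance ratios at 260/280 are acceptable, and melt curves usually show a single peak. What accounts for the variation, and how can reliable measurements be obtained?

The likeliest cause is variable RNA quality from handling the frozen pellet, compounded by differences in reverse transcription. Close technical replicates largely clear the qPCR itself, while 260/280 says little about degradation or inhibitors. Genomic DNA is probably present too, but a control at cycle 30 contributes only about 0.1% to a sample at cycle 20. It could explain a fourfold change only if your samples also amplify near 30.

Pellets degrade quickly as they thaw, so repeated sampling gives unequal preparations. Add guanidinium lysis buffer while the pellet is still frozen, homogenise completely and aliquot the lysate. Aim for a RIN above 8, or sharp ribosomal bands on a gel.

Next, consider carryover of guanidine, phenol or ethanol. Look for a 260/230 near 2, add an extra wash and dry spin, and avoid overloading columns. Reverse transcribe equal amounts, such as 500 ng, in one batch with one master mix, then dilute the cDNA tenfold. Normalise to the geometric mean of two or three validated references, such as TBP, RPLP0 and HPRT1, since a single reference can itself cause the swing.

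Treat every preparation with DNase. OCT4 and NANOG both have processed pseudogenes, so even intron-spanning primers can amplify genomic DNA and give a convincing single melt peak. Use assays validated for OCT4A and for NANOG against its pseudogenes, and require no-RT controls at least five, preferably ten, cycles later than the samples. If water controls also amplify, suspect contaminated reagents, or primer dimers if the melt peak is lower.

To separate these causes quickly, take your two most discordant RNAs, check their integrity, and reverse transcribe them side by side at 500 and 100 ng. The inputs should differ by about 2.3 cycles, and a smaller gap suggests inhibition. If the preparations now agree, the original reverse transcription was responsible. If either is degraded, start again by lysing fresh cultures directly in the dish, with three biological replicates.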